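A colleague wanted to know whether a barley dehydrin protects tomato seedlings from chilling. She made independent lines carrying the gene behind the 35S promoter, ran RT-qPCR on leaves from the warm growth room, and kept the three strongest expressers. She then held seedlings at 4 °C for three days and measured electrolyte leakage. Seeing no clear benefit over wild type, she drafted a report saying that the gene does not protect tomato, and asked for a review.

The conclusion needs one more measurement: transgene expression in the chilled plants. Stress can alter promoter activity and RNA stability, even with 35S. A line that leads in the warm room may lose much of its transcript in the cold, making a protective gene look useless.

1. Grow all available lines and wild type both warm and chilled, with at least three independent pools per condition. Match the leakage assay's temperature, seedling age and timing.
2. Run RT-qPCR with references that stay stable in the cold. Calculate ΔCt = Ct(transgene) − mean Ct(references).
3. Calculate each line's retention as 2^−(ΔCt chilled − ΔCt warm). A value near one means steady expression. Judge any drop against the variation among pools.
4. Choose the lines with the lowest chilled ΔCt, and report retention beside leakage.
5. If only one line drops, suspect its insertion site and use another. If independent lines drop, suspect the construct and call the negative result inconclusive.
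6. For a shared drop, chill plants carrying an unrelated reporter with the same promoter and terminator. If that transcript holds, search the dehydrin transcript for complementarity to tomato's cold-induced microRNAs, including those not known to target dehydrins. Disrupt candidate sites with synonymous changes and make new lines.
7. Compare original lines, recoded lines and wild type together at both temperatures. Confirm that the recoded transcript persists, and check whether leakage and any candidate downstream genes track its level.

The evidence behind this advice is limited to one gene under salt, with microRNA cleavage predicted but unproven, so recode only after observing a drop. Recoding and new insertion sites can also change expression in other ways, and transcript loss alone would not explain lines faring worse than wild type.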